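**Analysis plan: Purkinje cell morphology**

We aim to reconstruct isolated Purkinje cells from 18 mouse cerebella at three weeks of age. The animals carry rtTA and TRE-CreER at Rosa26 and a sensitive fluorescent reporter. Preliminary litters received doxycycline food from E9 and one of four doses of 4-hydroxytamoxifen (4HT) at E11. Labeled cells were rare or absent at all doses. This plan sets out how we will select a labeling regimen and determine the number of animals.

The notable detail is that doxycycline began only at E9. A Tet-responsive promoter left inactive that long may no longer respond, probably owing to epigenetic silencing. Cells without CreER cannot respond to 4HT, so we will not use the preliminary series to select a dose. In retina, this driver needs doxycycline beginning at E2–E4. That window is approximate, the mechanism is inferred, and its relevance to cerebellum must be checked.

1. **The primary comparison will be the doxycycline start day.** Dams will be randomized on the plug date to begin at E3 or E9. Both groups will receive 1 mg/mL in drinking water through E12, a provisional choice, and the same 4HT dose intraperitoneally at E11.
2. **Two controls will run alongside.** Doxycycline from E3 without 4HT will measure background. Doxycycline from conception plus 4HT will serve as the positive control only, because such prolonged exposure can permit untimed recombination.
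3. **Scoring will be blind to treatment.** Each cerebellum will be classed as blank, traceable or too dense. Results will be summarized by litter, with several litters per group.
4. **The comparison will determine the next step.** Better labeling from E3 will support adopting that start. If all groups, including the positive control, are blank, we will check genotypes, drugs and reporter detection. If doxycycline alone labels cells, we will reduce its concentration or begin at E4.
5. **Only then will 4HT be titrated.** With doxycycline fixed, we will select the dose that maximizes the traceable fraction, p.
6. **The main collection will include at least 18/p cerebella.** These will span several litters, and we expect some blanks even with a good regimen.
7. **Labeled cells will be mapped.** Clusters will not be treated as single recombination events, since they may reflect early clones that stayed inducible.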